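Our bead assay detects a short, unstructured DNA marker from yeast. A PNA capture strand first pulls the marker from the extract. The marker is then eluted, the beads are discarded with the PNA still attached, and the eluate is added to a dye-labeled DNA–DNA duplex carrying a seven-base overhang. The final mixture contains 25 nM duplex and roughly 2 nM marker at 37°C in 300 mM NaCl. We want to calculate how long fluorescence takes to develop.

The calculation depends on which duplex the marker invades. When DNA must displace DNA from PNA under these conditions, the rate keeps rising through a ten-base toehold and only approaches 10⁵ M⁻¹s⁻¹, so signals take minutes to tens of minutes. Here the PNA leaves with the beads. The toehold and duplex in the measured reaction are entirely DNA, and ordinary displacement rules apply.

Let x be the concentration of unreacted marker and R that of the reporter duplex. Each productive encounter consumes one marker and lights one dye, so dx/dt = −kRx. Because the reporter is in large excess, R stays nearly constant and x = x₀exp(−kRt).

Fluorescence tracks the marker consumed, giving F(t) = F₀ + A[1 − exp(−kRt)]. Setting the bracket to 0.9 yields t90 = ln(10)/(kR), or about 2.3/(kR).

All-DNA rates typically saturate near six toehold bases, so seven suffice and k ≈ 10⁶ M⁻¹s⁻¹ is reasonable. With R = 25 nM, t90 is about 90 seconds. Keep the design, record every few seconds for ten minutes, and fit the curve to obtain your own k.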